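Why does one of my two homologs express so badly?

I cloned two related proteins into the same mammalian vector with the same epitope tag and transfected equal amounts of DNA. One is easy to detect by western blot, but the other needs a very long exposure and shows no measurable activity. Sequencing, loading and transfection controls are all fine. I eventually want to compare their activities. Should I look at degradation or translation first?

Try both in another vector before you look at either. Keeping the backbone constant feels like a complete control, but its effect can depend on the coding sequence inside it. It can severely limit one homolog and barely hinder the other, enough to explain essentially your entire gap. Your controls cannot detect this, and replicates just repeat the same pairing.

1. Compare plasmid maps between the promoter and start codon, and pick a vector with a different 5′ untranslated region (UTR). Transfer both coding sequences with their existing tags and Kozak sequences. Include the strong homolog, because its level may change too.

2. Transfect all four constructs side by side, using at least two DNA preparations of each. Blot serial dilutions of lysate to make sure both bright and faint bands are quantifiable.

3. Divide each tag signal by its loading signal, then calculate R = weak homolog / strong homolog for each vector. Compare R across independent experiments.

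4. If R shifts, report that relative expression is vector dependent. If it approaches one, neither homolog should be called inherently poorly expressed. If the gap survives, an intrinsic explanation gains ground, and mRNA and turnover measurements are worth your time.

5. Compare activities at matched, measured protein levels, even if each homolog needs its own vector. Subtract the activity of control cells, and check specificity with a catalytically dead mutant that expresses normally. Better expression may uncover activity, although equal abundance need not mean equal activity.

The evidence for this effect is narrow, so its frequency is unclear. The UTR and coding sequence might jointly affect translation or mRNA stability, but that explanation is unproven. The comparison above checks your own pair.

If you cannot reclone, name the vector and cells, and state that the lower accumulation may depend on the construct and does not establish an intrinsic difference.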